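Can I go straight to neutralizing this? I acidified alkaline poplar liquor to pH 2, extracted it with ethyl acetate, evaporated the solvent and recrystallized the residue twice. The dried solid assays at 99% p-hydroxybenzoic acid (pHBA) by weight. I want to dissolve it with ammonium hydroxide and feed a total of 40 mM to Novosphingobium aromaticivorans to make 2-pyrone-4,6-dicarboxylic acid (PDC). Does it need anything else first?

Best answer: A hasty verdict would reject this material because it was extracted at pH 2, and cost you a needless purification. That extraction causes trouble when the crude oil is neutralized directly. Other acids apparently come along, each taking up base, so the feed can carry around four ammonium ions per pHBA and inhibit the cells. Such feeds call for extraction near pH 5.5 and back-extraction into plain water.

Your solid, however, is 99% pHBA by weight. There is too little of anything else to consume much base, so go ahead.

For each liter of final culture, suspend about 5.6 g in water and neutralize with ammonium hydroxide, which should take about 40 mmol. That contributes 40 mM ammonium. Add whatever comes from the medium and pH control, and aim for a total below roughly 100 mM. Supply glucose for growth, and divide the feed so that pHBA in the vessel stays under 20 mM, since large single doses may convert incompletely. Then check that PDC approaches one mole per mole fed.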